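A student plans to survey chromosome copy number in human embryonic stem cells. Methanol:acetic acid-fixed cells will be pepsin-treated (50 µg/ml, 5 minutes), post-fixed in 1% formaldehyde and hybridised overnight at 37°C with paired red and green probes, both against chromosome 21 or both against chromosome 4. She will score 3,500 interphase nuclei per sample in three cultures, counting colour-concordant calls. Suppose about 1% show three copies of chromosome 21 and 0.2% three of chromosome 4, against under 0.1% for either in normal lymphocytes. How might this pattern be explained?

At these frequencies, probe error is the first thing to weigh. Per 3,500 nuclei, she would see about 35 with three copies of chromosome 21, seven with three of chromosome 4, and no more than three of either in lymphocytes. A stray or missing spot usually affects one colour and is rejected as discordant. Even if each probe independently gave an extra spot in 2% of nuclei, both would do so in only about 0.04%. The lymphocytes confirm a low background with these same probes, far too low to explain 1%.

Lymphocytes are a weaker control for replication, since many more stem cells are in S or G2, when a copied locus can appear as a doublet. However, sister signals normally lie close together and are counted as one under standard spacing rules. A false call requires one homologue to separate widely in both colours. That might contribute to the handful of chromosome 4 calls, but is unlikely to explain the chromosome 21 excess. Whole-genome gains would also raise both chromosomes equally.

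The likeliest explanation is real, low-level mosaic aneuploidy, with gains of chromosome 21 about five times as frequent as gains of chromosome 4. Chromosome 21 may missegregate more often, or cells may better tolerate an extra copy of this small, gene-poor chromosome, allowing them to persist and divide. A small inherited trisomic subclone would also fit, and these counts cannot separate those routes. She should treat the chromosome 4 figure as close to background and avoid extrapolating either rate to the whole genome.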